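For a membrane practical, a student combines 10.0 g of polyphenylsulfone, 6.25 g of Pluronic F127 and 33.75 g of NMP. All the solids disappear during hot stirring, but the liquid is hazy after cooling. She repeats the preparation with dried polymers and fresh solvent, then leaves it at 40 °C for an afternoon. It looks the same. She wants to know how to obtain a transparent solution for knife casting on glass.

**Question 1. Would a longer or hotter hold make the liquid transparent?**

No, it would not. Her mixture contains 20 wt.% polyphenylsulfone and 12.5 wt.% F127, whereas the miscibility limit at that polymer content is about 10 wt.% additive at 25 °C. Heating reduces miscibility further. Her composition is two-phase from 20 °C to the boiling point of NMP, near 200 °C, so even perfectly dry ingredients give haze.

**Question 2. How should she prepare it, from start to finish?**

The decisive step is chilling, and it must follow all heating. She should dissolve the polymers for about 5 hours at 120 °C with vigorous stirring, and degas the closed flask for about 12 hours at 60 °C. After cooling it to ambient temperature, she should gently blend any layers.

She then seals the flask and cools it to about −16 °C, keeping it even if the contents gel. Overnight is a reasonable first attempt. Afterwards, she lets it stand for a few hours to reach 20–25 °C without applied heat, leaving the stopper in to keep condensation out. She checks for transparency, even flow and the absence of layers or gel particles. Remaining haze calls for longer chilling before any reformulation. When the liquid passes, she casts promptly with both knife and glass at room temperature.

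**Question 3. Why can she now cast at a temperature where the liquid was previously hazy, and for how long?**

The cold cycle homogenizes the mixture, and separation takes time to begin again. The clear state is thus metastable, and warming it to remove bubbles or reduce viscosity could destroy it. Its lifetime has not been established, so she should follow the turbidity of a reserved portion. Evidence on shorter holds, milder cooling and other polymer grades is also lacking. She can check each by putting small sealed samples through the cycle.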